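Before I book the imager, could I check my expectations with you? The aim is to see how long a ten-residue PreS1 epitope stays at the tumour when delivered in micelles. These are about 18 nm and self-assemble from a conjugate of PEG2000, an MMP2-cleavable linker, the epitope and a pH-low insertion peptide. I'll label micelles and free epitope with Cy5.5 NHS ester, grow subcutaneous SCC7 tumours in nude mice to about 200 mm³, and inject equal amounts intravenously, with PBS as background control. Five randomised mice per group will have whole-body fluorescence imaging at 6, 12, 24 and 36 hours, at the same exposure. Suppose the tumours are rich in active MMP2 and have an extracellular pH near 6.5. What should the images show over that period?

Let's follow the material first. A free ten-residue peptide is filtered by the kidneys and degraded quickly, so most should be gone before our first image. An 18 nm PEG-coated micelle escapes filtration and has time to enter the tumour. There, MMP2 removes the PEG, and acidity favours membrane insertion, anchoring the epitope to cells. Insertion may be only partial at pH 6.5, but cell surfaces tend to be more acidic than the surrounding fluid, and partial anchoring should still beat free peptide comfortably.

Now, what else does Cy5.5 do? It is bulky and fairly hydrophobic, so it could alter packing or obstruct cleavage. To overturn our comparison, though, it would have to affect a large share of the chains. With light labelling, the long insertion peptide and PEG should still govern assembly, and most linkers will have no dye nearby. Comparing size and MMP2 cleavage before and after labelling would confirm that.

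We should also ask where the dye sits, since NHS esters need a free amine. Dye on the shed PEG fragment would report delivery without anchoring, while unreacted dye could lodge in the core. Nothing given establishes either problem, so we simply confirm that the sequence offers an amine on the retained fragment, remove free dye and match the injected fluorescence.

We should therefore see micelle signal in the tumour by 6 hours, probably strongest at roughly 12 to 24 hours, and still clearly visible at 36 hours. Free epitope should give a weak early signal that fades towards the PBS background, with some early kidney and bladder fluorescence, while micelles will probably also light up the liver. Go ahead and book the imager. The images should show prolonged retention of labelled material, although fluorescence alone won't prove that the epitope is intact, and a bright final image means retention of at least 36 hours.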